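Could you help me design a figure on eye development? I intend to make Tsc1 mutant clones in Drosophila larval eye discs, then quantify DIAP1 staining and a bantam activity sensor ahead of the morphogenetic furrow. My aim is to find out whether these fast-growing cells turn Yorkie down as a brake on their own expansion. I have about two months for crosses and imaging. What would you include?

Include several Yorkie transcriptional reporters, validated by knockdown in the eye disc, and let them decide the question. Tsc1 loss does lower DIAP1 and bantam activity in eye discs, so your planned figure will look like a brake on Yorkie. In wing discs, however, high TOR produces those same drops without detectably changing Yorkie reporters, likely by bypassing Yorkie. That is good reason to check transcription in your tissue.

Start separate crosses now with fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ. Generate control, Tsc1 and Yorkie RNAi clones with one driver, temperature and induction schedule. Image DIAP1 or the sensor together with the reporter, and compare each clone with adjacent cells at a similar distance from the furrow, so that normal patterning does not confuse you.

A reporter that ignores Yorkie RNAi in that region tells you nothing and should be replaced. Reporters that fall only with the RNAi give you no reason to blame Yorkie. Propose the brake only if the validated reporters also fall in the Tsc1 clones.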